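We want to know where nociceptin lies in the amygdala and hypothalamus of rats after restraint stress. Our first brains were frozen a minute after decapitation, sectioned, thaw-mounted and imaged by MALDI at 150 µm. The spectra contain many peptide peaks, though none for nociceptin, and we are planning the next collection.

Heat each fresh, whole brain through to its core in a conductive stabilizer at 95 °C, starting within one minute of decapitation, and only then freeze it. This follows from a simple balance:

Peptide remaining = peptide in life − cleavage before freezing − cleavage after thawing.

Quick dissection shrinks only the first loss, because frozen peptidases survive and probably restart during mounting. Permanent inactivation by heat curbs both. Expect roughly two to six times the signal for many intact peptides, with nociceptin likely becoming detectable. The accompanying slight flattening and small voids are tolerable at 150 µm.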